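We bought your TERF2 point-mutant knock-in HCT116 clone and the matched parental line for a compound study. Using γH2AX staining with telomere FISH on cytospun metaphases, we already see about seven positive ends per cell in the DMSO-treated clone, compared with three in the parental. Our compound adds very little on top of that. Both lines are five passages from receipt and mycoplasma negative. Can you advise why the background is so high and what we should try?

The likeliest explanation is that the extra signal comes from the TERF2 mutation itself. Partly impaired TRF2 can leave telomeres γH2AX positive while still preventing fusions, so the cells grow well with a raised baseline. Three positive ends is plausible for parental HCT116, and seven is plausible for such a mutant, although those counts alone cannot confirm it.

The first thing to check is your colcemid time. Several hours of mitotic arrest deprotects telomeres, and TRF2 mutants can be more sensitive, which could inflate the baseline and mask your compound. We suggest comparing both lines after 45 minutes, 2 hours and your usual exposure at 100 ng/ml, scoring 30 to 50 spreads blind. If the gap narrows with shorter arrest, use the shortest workable time. If it persists, score untreated interphase nuclei from both lines before calling it constitutive, since some TRF2 basic-domain mutants appear to lose protection even during brief arrest. If the clone matches the parental in interphase, its extra foci probably arise in mitosis, and nuclei may give you a cleaner baseline unless your compound acts in mitosis.

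Culture stress and scoring can also contribute. Include wells without DMSO, keep it at or below 0.1% elsewhere, and harvest at 50 to 70% confluence. Count non-telomeric foci as well, since a rise in those points to general damage or staining background.

Seven of roughly 90 ends is far from saturating the assay, so the small compound effect may be real. A 16 to 24 hour colcemid arrest makes a useful positive control for showing that you can detect an increase. Then run a dose and time course, comparing each line's change from its own DMSO control over three experiments. Record mitotic index too, because damaged cells that arrest in G1 or G2 never reach your spreads. If it falls, switch to interphase 53BP1 staining with telomere FISH. If the parental responds and the clone does not, the compound may act through the function the mutation already impairs.

Should the baseline climb with passage, or fusions appear, thaw your earliest vial and sequence the edited site. Please then send us the lot number, colcemid conditions and a few images so we can investigate the clone.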